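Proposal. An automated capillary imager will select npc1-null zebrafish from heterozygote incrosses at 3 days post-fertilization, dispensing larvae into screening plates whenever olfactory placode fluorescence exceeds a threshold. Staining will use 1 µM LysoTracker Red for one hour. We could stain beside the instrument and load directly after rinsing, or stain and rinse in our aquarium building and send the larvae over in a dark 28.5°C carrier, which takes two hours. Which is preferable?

Review. These options put the measurement at different points in a label's decline. Where populations start out similarly labelled and clear at different speeds, an early threshold cuts through overlapping distributions, however precise the detector.

Direct loading would thus risk dispensing siblings that later score as hits. Freshly stained npc1 mutants are only slightly brighter, and are identified by retaining the dye, probably in enlarged lysosomes.

Choose the second option, with the larvae travelling in dye-free egg water, and stagger batches so that each gets about two hours. Because the method rests on sorting by eye, the instrument's threshold needs validating. Confirm that stained wild types have faded, set it to accept placodes that are still bright, and genotype accepted and rejected larvae from the first run.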